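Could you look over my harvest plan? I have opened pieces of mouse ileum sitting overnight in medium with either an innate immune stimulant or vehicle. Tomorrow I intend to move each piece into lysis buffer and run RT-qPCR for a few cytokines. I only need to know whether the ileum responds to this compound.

That harvest could label an active compound inactive. Villi drop off overnight and can take the whole detectable response with them, while the wall still gives good RNA.

Collect each well's medium and cold PBS rinses with a wide-bore tip. Try 500 × g for five minutes at 4 °C, confirming villi in a pilot pellet by microscopy. Lyse pellets immediately and extract tissue separately, because mixing dilutes the signal. Compare treatment with vehicle within each fraction and mouse, matching pieces for Peyer's patches, since villi from patch-bearing pieces can respond more strongly.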